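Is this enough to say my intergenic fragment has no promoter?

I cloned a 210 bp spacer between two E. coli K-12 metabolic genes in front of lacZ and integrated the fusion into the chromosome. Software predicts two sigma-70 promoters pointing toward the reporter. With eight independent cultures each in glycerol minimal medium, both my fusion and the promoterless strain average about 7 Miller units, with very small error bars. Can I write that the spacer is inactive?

Each reading is the sum of expression from any cloned promoters and background from sources such as upstream read-through or accidental promoters at cloning junctions. An insert can change that background, and can also affect the message's stability or translation. Your 7 units could therefore be all background, or a reduced background plus a working promoter. Small error bars cannot separate these possibilities.

For now, write that the fusion is indistinguishable from the promoterless strain and that weak activity is unresolved. To settle it, you need your own spacer with its promoters disabled.

1. Find candidate −10 elements on both strands, ideally by mapping start sites with primer extension or sequencing.
2. Give each a single substitution, either A to T at −11 or T to A at −7. Preserve the length, junctions and any regulator sites. If divergent promoters share a −10 region, one change may knock out both.
3. Build both single mutants and the double mutant. The double is your baseline, assuming mapping finds no third promoter facing lacZ. A single mutant will not do, since losing one promoter can free its neighbor from interference.
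4. Assay the original, all mutants and the promoterless strain side by side, in the same host and medium.
5. Calculate activity as mean(original) − mean(double mutant). With independent cultures, its standard error is √(SE₁² + SE₂²), using the errors of those two means.
6. Check by in vitro transcription that a product of the predicted length appears and is lost on mutation. A very weak promoter may give little product.

A reproducible drop on mutation means the spacer is active, even though it never exceeded the promoterless strain. If there is no drop, report no activity detected from those elements in this medium, because the real promoter could lie elsewhere.

Evidence on the size and direction of these background shifts is thin, so measure yours instead of borrowing a correction.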